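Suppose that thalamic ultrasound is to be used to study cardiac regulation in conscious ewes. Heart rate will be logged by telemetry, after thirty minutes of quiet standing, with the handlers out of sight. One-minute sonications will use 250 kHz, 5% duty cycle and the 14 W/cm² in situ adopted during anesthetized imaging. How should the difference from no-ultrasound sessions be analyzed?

Model answer: Handling stress would worry most readers, but the settling period and hidden handlers provide for it. More important is that a stimulus selected without any behavioral feedback will now reach an animal able to object. Any disturbance will coincide with the treatment, so subtracting an untreated session cannot remove it.

Most conscious sheep react to this intensity with head shakes or abrupt movements, even when tissue is unharmed. The cause remains unknown. Movement tends to raise heart rate, and that rise would be credited to the thalamus.

A sound analysis therefore depends on finding each ewe's tolerated dose beforehand. Deliver ten-second trials, stepping down until she shows no reaction, and anticipate about 5 W/cm² in situ, near a third of the original. That still permits detectable motor suppression, though a cardiac effect is unproven. Add off-target sessions at her final intensity, randomize the order, screen the video for unrelated movement, and analyze the on-target minus off-target difference within each ewe.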